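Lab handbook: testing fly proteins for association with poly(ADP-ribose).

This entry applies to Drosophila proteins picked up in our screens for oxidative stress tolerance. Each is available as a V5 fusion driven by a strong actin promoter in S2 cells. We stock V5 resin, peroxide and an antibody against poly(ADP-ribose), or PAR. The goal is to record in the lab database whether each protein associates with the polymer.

A quick immunoprecipitation could mislabel a binder as negative, because overexpressing a protective protein can prevent PAR from forming. Human CHD6 does this despite PARG inhibition, but fly candidates need individual checks.

1. Measure total PAR with and without peroxide in fusion and tag-only cells, since co-precipitation requires preserved induction.
2. If induction collapses, mix untreated extract with biotin-PAR on streptavidin beads, which replaces the missing ligand.
3. Wash and blot for V5 to detect captured protein.
4. Include biotin-only beads and tag-only extract to expose sticking, and a known binder to validate negatives.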